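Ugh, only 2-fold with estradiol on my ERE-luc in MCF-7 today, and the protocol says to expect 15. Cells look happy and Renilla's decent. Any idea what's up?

Most likely, background estrogen has already switched the reporter on. Compare your raw vehicle counts with a good run if you have one: high counts point to background, while low counts in both vehicle and treated wells point to the estradiol or the cells.

For high background, wash the cells well and give them three days in phenol red-free medium with 5% charcoal-stripped serum before dosing, changing it daily. Check your transfection medium too, as regular Opti-MEM contains phenol red. If you already do all that, try another serum lot.

For a weak response, make fresh estradiol dilutions in ethanol in glass, since dilute aqueous stocks lose hormone to plastic, and treat for 24 hours. The next suspect is the cells, because MCF-7 can lose responsiveness with passage while looking perfectly happy.

One plate should sort it out. After hormone deprivation, run vehicle, 100 nM fulvestrant alone, and old and fresh estradiol at 0.1 and 10 nM. If fulvestrant drops the signal well below vehicle, you still have background receptor activity. If only fresh estradiol works, it was the stock. If nothing moves, thaw an early vial, check ERα by western and verify the reporter. MCF-7 strains vary a lot, so a reproducible 5- to 10-fold is quite usable even if you never reach 15.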